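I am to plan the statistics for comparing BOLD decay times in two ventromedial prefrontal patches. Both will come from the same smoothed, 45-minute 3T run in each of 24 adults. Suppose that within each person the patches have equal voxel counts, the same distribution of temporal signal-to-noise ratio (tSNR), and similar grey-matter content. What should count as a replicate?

Drowsiness varying between sessions would be the usual concern, but both patches share a run.

I am comparing a derived score, though, and those can carry passengers. In reward-reversal tasks, stronger habit passes for more exploration because both produce choices of the poorer option. In this cortex, low tSNR can accompany long decay, probably through slow noise. Labs differ on that, so patches of unequal quality would call for checking the relationship, adjusting for it and replicating the remainder independently.

But tSNR can favour one patch only if the patches differ in it, and mine have the same distribution. I'll proceed normally: take each patch's median autocorrelation, fit its decay time, and run a paired comparison with the 24 people as replicates.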